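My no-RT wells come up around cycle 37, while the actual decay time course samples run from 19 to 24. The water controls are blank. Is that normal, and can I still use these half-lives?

Yes, that is normal, and you can use the half-lives. Your no-RT signal is 13 cycles later than your weakest sample, which at good amplification efficiency is about an 8,000-fold difference, or roughly 0.01% of the signal. That is far smaller than pipetting error and will not affect the fit. A common rule of thumb asks for a gap of at least five cycles, and preferably ten.

With blank water controls, the likeliest source is a trace of genomic DNA, or plasmid if you are measuring a transfected reporter. At cycle 37 you are detecting only a few molecules, so expect some replicates to come up and others to stay blank. If you ran SYBR, a melt peak matching your product suggests residual template, while a lower one suggests primer dimer. Neither calls for another DNase treatment or background subtraction here.

Go ahead and fit the decay as planned, normalizing to a stable reference or spike-in and fitting each biological replicate separately to get an error on the half-life. Your five-cycle range is about a 32-fold drop if it comes from one time course, which is plenty. If the last points level off, that plateau is not from DNA background, so fit the initial decline or include a plateau term. In the methods, simply state that no-RT controls were about 13 or more cycles later than samples.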